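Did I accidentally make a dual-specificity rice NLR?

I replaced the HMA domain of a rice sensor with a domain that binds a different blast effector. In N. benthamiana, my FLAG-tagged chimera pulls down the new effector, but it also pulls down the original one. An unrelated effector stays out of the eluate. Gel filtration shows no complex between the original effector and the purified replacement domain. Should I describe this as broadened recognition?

You can claim that only if both effectors activate the chimera. Your gel filtration tested one domain, whereas your beads carry the whole sensor and its partners. The original effector could be attached to the parts you never changed. The unrelated effector argues against general stickiness but says nothing about location.

Make a FLAG-tagged sensor with the HMA removed and its flanks joined. Run wild type, chimera and deletion against both effectors in one experiment, with balanced inputs. Then score cell death separately with the helper NLR, including spots without effector and spots without helper.

If the original effector comes down with the deletion and fails to activate the chimera, its association is unproductive. If the new one binds the purified domain and triggers death, you have switched specificity despite the two bands.

This behaviour has only been described qualitatively in a couple of receptors, and weak contact with the new domain is hard to exclude. That is a good reason to clone the deletion alongside every future chimera.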